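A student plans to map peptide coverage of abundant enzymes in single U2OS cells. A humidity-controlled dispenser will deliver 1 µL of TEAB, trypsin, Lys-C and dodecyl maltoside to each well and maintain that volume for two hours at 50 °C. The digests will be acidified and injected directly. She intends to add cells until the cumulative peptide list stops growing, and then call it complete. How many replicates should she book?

Evaporation is the familiar hazard at this scale, but the dispenser maintains the volume.

The weakness is that every replicate shares a preparation in which one reactive group goes unprotected. Replication recovers things missed by chance. It does little for molecules that consistently take a form the analysis cannot recognise, so a discovery curve can flatten while a whole class remains unseen.

In her wells, that class is the cysteine peptides, which probably persist in disulfides or oxidize during digestion. Her list could level off with almost none of them. She would declare coverage complete too early, and extra instrument days would be unlikely to reveal the error.

She should settle the chemistry before choosing a number. Dithiothreitol (DTT) in the master mix keeps cysteines reduced, and alkylation can still be omitted because acid then restrains reoxidation. The gain can approach a fifth more precursors, although it is inconsistent across laboratories and needs a local pilot.

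For this she should put size-matched cells into 0, 0.5, 1 and 2 mM fresh DTT, acidify promptly after digestion to about pH 2, keep the plate cold and randomize injections. She should search with unmodified cysteine and without match-between-runs. She can then take the lowest dose at which cysteine precursors plateau without worsening totals or missed cleavages, and estimate her replicates from that condition's cumulative curve.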